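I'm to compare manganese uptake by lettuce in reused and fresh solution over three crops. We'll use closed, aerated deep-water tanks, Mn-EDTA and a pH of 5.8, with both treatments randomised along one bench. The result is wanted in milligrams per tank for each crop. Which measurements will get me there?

Uneven light shouldn't bias the comparison, since positions are randomised.

The shortcut would be a readout that responds to more than my target, and those run high by whatever else they pick up. I remember that standard antibody tests for ANGPTL3, a blood protein, lump single chains in with the working triple form and so overreport it.

Depletion is just as undiscriminating: it registers manganese leaving the water, wherever it goes. The portion that isn't in the lettuce can be nothing or more than half, cause unconfirmed, even with chelate, this pH and other nutrients balancing. I could mistake unequal losses for unequal uptake.

At each harvest, then, I'll get dry masses and manganese concentrations for roots, young leaves and mature leaves, multiply and sum. I won't assume that missing manganese is in the roots. Wherever tissue results are lacking, I'll record depletion as an upper bound and take no fixed fraction off.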